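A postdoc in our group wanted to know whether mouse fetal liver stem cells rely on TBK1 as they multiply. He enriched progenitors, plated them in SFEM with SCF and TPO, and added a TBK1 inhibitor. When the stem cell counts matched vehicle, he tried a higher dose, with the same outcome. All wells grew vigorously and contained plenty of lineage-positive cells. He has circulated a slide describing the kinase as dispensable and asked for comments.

The abundance of lineage-positive cells in an albumin-containing medium is the warning sign. Such cultures release inflammatory cytokines, which may supply signals that TBK1, a driver of interferon production, would otherwise help maintain. A larger dose would not necessarily defeat that bypass.

He should withdraw "dispensable" until he has repeated the treatment in low-inflammation polyvinyl alcohol (PVA) medium. Each independent liver preparation should be divided four ways, with vehicle and inhibitor in both PVA and SFEM. He should establish the dose in PVA, confirm with another compound, and include a control expected to impair growth in both, such as APEX1 nuclease inhibition.

With gates appropriate to fetal cells, he should count total stem cells per well on days 3 and 7. A paired comparison of log(treated/vehicle) will show whether the loss is greater in PVA.

Masking is not established for fetal cells or this kinase. Cytokine measurements will tell him whether the environments differ, and target engagement will help separate compensation from drug binding by albumin. His revised slide should name the medium.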